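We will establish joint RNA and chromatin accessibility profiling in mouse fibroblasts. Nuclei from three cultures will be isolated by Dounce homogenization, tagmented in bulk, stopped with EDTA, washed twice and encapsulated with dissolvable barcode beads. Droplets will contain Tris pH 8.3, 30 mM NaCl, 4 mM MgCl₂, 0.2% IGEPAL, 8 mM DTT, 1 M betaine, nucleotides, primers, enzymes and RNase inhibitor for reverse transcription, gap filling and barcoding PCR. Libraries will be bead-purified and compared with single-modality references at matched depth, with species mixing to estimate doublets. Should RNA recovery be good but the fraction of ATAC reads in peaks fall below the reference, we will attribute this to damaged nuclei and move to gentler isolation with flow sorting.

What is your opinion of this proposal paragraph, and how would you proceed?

The sentence that deserves most attention is the last, because it assigns a cause to a result that could arise in several ways. Dounce damage can certainly disturb chromatin and raise background. However, badly ruptured nuclei also tend to leak RNA, so good RNA recovery would count somewhat against that explanation. Unequal sequencing is covered by depth matching, and doublets should barely alter the fraction of reads in peaks when both nuclei are fibroblasts.

What happens to the transposase after tagmentation is less well covered. EDTA stops Tn5 by removing magnesium, but does not destroy it. Two washes should remove most free enzyme, yet loaded, unreacted complexes can remain associated with chromatin. Your droplets then restore magnesium at 4 mM, while detergent and the warm reverse transcription step disrupt nuclei and may loosen chromatin. Surviving complexes could insert adapters into previously protected DNA before PCR heating inactivates them. Spent complexes cannot insert again, so the size of this effect depends on how much unreacted enzyme carries over.

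Those new fragments would receive the correct cell barcode. Species mixing would look clean and RNA recovery would be good, while the fraction of reads in peaks fell, exactly the pattern you propose to blame on isolation. An ATAC-only reference lacking the reverse transcription incubation would reveal the deficit without identifying its cause. Gentler isolation and sorting could therefore consume weeks and leave the problem intact.

I consider renewed tagmentation a credible risk, though I cannot say it will dominate, and I would replace the automatic attribution with one diagnostic experiment. Split a batch of tagmented, washed nuclei, and incubate portions in bulk droplet buffer at the reverse transcription temperature with either free magnesium or excess EDTA, alongside an unincubated portion. Then purify and amplify them identically. Extra off-peak fragments only with magnesium would favor removing or inactivating residual Tn5 before encapsulation, whereas similarly poor enrichment in all three would justify revisiting the nuclear preparation.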